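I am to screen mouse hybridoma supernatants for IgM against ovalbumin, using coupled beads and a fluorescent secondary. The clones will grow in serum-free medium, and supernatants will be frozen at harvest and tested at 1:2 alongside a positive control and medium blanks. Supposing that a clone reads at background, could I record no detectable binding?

I would be trusting a negative from a barely diluted, unpurified liquid. Such liquids can carry something that silences the detection step, so weak positives disappear. With unheated mouse serum, complement can do this, cutting bead signals severalfold. Labs differ on that, so with serum I would check aliquots heated at 56°C for 30 minutes against equally heated negatives.

But that interference needs active complement, which comes with serum, and these cultures will contain none. Heating would have nothing to correct. I'll run the supernatants as planned, set the cutoff from the blanks and, provided that the positive control works, record that clone as having no detectable binding.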